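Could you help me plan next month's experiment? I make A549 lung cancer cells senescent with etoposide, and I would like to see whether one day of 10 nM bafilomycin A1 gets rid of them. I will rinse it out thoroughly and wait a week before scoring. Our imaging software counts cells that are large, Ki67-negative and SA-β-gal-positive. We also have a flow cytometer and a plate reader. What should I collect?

First, remove SA-β-gal from the software's rule. Despite thorough rinsing, bafilomycin can leave this lysosomal stain almost blank a week later, so your software could report success with the arrested cells still there.

Collect untreated, etoposide-only and combination cultures before the pulse, at rinsing and on the final day, counting each dish.

For imaging, label with EdU for 24 hours and have the software find EdU-negative cells above the untreated 95th percentile for both area and p21.

For flow, use 70% ethanol fixation, propidium iodide and RNase, with the same gates throughout. Report intact singlets above 4C as a percentage and per dish, because slower diploid regrowth inflates the percentage. Trust imaging if few cells become polyploid.

Use the plate reader for IL-8 and VEGF per cell, and track death and regrowth.

This interference is documented mainly in colon cancer cells, so keep separate SA-β-gal wells as a check. They should resemble your new score after etoposide alone. If they are the only readout to collapse after bafilomycin, do not claim clearance.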